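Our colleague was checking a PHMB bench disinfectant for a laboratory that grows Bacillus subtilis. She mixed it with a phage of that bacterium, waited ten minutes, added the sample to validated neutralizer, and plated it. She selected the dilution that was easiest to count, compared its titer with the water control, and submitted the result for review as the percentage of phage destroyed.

The word "destroyed" is unsupported. PHMB may leave phages infectious but stuck together, with each cluster scored once, and her neutralizer control never tested that. The evidence comes from a few other phages, so she should check hers directly.

She should repeat the assay over several exposure times, counting successive tenfold dilutions. Recurring departures from tenfold spacing, or recoveries exceeding control scatter, mean she should withdraw the percentage and report suspected aggregation. If neither appears, she may report reduced plaque-forming units, reserving "destroyed" until electron microscopy shows empty heads or broken tails.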